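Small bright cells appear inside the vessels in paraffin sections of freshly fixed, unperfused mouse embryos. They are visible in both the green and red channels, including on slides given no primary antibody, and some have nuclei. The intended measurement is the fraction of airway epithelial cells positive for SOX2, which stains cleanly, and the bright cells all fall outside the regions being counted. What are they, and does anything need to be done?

They are almost certainly embryonic red blood cells, and nothing needs to be done for this measurement.

Red cells autofluoresce across the green and red channels, particularly after aldehyde fixation and paraffin processing, and unperfused embryos retain plenty of them. Their presence on slides without primary antibody shows that the signal is not SOX2 staining. The nuclei are also expected, because primitive erythrocytes from the yolk sac circulate as nucleated cells and enucleate gradually between about E12.5 and E16.5.

Since they lie outside the airway epithelium and SOX2 stains cleanly, they affect neither the positive count nor the total. Carry on, with three small precautions:

1. Set exposure and thresholds using the epithelium, since automatic settings may scale to the brighter blood cells and make SOX2 look weak.
2. If counting is automated, apply the epithelial outline before detecting nuclei, so that nucleated red cells cannot enter the total.
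3. Keep an image without primary antibody at matching settings, and identify the cells as autofluorescent erythrocytes in any figure legend.

If a later experiment requires measuring signal in or beside vessels, use a far-red fluorophore, where autofluorescence is usually weaker, or try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining. Sudan Black can add far-red background, so test it on a spare section.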